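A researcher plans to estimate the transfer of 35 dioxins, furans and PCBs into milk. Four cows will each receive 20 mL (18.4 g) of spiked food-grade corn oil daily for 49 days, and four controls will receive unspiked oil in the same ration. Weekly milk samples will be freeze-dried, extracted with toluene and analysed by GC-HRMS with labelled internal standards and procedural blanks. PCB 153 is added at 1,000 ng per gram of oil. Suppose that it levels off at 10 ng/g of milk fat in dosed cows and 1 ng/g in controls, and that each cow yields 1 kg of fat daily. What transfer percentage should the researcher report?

The researcher should report a transfer of about 49% for PCB 153.

At steady state, transfer is the daily output in milk attributable to the dose, divided by the daily dose. Each dosed cow receives 18.4 g of oil × 1,000 ng/g, or 18,400 ng per day. Dosing raises the concentration in milk fat by 10 − 1 = 9 ng/g, so 1,000 g of fat carries an extra 9,000 ng per day. The transfer is therefore 9,000 ÷ 18,400 × 100 = 48.9%.

Background PCB 153 in the feed or corn oil could inflate this figure only if the dosed cows took in more of it than the controls. Both groups receive the same ration and oil, so subtracting the control value removes it. The labelled internal standards correct for losses during sample work-up, and the plateau justifies the steady-state calculation. Roughly half of the daily dose leaves in the milk, which is reasonable for a fat-soluble congener that cows metabolise very slowly.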